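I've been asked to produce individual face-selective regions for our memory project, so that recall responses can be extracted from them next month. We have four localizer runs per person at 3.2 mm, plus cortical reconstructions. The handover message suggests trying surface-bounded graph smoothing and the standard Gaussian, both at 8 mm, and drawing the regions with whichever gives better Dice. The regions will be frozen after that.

Every recall estimate will inherit this choice, and that contest could hand me the less damaging of two oversmoothed maps. My voxels are about as wide as cortex is thick, so the cut graph will average far fewer of them at 8 mm. A smaller Gaussian, or nothing, might serve equally well.

I'll reserve two runs as the reference and process the others unsmoothed and at 3, 6, 8 and 12 mm with each method. Next I'll push repeated unit-variance white noise through each person's pipeline, resampling included. The reciprocal of the output variance gives each voxel's effective count, N. For every graph setting, I'll add a Gaussian tuned to the same gray matter median N. Real noise is correlated, so I should check that residual variances roughly agree too.

Then I'll plot Dice, correlation and absolute error against N. If the graph leads at equal N and beats no smoothing, it draws the regions. If the curves coincide, I only need to choose an amount. An unsmoothed reference probably favors light smoothing, so I'll inspect between-run reliability separately before freezing anything.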